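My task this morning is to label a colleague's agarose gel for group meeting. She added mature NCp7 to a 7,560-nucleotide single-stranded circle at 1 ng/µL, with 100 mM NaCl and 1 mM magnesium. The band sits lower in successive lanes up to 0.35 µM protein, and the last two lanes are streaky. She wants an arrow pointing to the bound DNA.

My instinct is to point at the streaks, but that would miss the individual complexes. NCp7 shrinks dilute circles enough to make them outrun free DNA. Her 1 ng/µL is about 3 µM nucleotides, so 0.35 µM gives roughly one protein per nine, just where compaction should peak. The arrow belongs on that fastest band.

I will label the streaks as probable aggregates, a separate stage encouraged by excess protein, higher concentrations, scarce salt or magnesium, and linear DNA. To check, I will ask her to dilute both components together, which should favour the fast band.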